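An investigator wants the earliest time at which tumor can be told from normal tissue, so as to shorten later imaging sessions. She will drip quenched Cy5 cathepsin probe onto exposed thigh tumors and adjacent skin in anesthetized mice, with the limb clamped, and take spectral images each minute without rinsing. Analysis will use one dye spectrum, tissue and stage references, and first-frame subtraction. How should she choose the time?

Movement between frames is the obvious concern, but the clamp takes care of that. The weaker point is that one early reading stands for the background throughout. Any overlapping light that changes afterward becomes part of the apparent response. In lamp-lit brain slices, for example, a reputedly stable voltage indicator can seem to fade quickly, possibly because the tissue's own glow is fading beneath it.

Here the changing light comes from intact probe, which is dim but not dark. Where it collects, activation will seem early, and where it drains or is consumed, late. She could fix her schedule on the flow of a droplet.

Intact and activated probe can differ in spectrum, so she should fit them separately before choosing. The intact reference comes from skin immediately after application, never from tumor, where activation can begin within a minute. The activated reference comes from tumor at its maximum, near 30 minutes. Both need their matching autofluorescence subtracted. Since evidence for the shift is narrow, she should confirm that the normalized spectra differ more than repeat measurements do. She can then unmix every frame with this fixed library and take the first time at which the activated curves reliably separate.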